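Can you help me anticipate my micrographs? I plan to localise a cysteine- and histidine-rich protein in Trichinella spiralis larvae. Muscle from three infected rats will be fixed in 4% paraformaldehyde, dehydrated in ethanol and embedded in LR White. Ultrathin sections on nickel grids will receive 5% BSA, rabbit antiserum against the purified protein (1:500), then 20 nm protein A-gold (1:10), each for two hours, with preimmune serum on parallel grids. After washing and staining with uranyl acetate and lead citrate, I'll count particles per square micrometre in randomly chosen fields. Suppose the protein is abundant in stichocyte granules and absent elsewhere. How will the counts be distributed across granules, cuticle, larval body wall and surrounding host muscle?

Your counts will reflect antigen exposed at the section surface plus background. Paraformaldehyde and LR White usually preserve enough epitopes for a polyclonal serum, and sectioning opens the granules, so an abundant protein should be accessible even to 20 nm gold.

I would consider whether protein A-gold could stick without primary antibody, either to resin and cuticle or to the cysteine-rich granule contents. However, the gold is already coated with protein, and two hours in 5% BSA should cover most remaining sticky sites. To change your reading, this binding would have to approach the density of specific label on an abundant antigen, which is unlikely. Your preimmune grids receive the same conjugate and would reveal it.

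The infected rats' own antibodies might also attract protein A. Most rat IgG binds it weakly, though, and the larvae lie inside nurse cells, so this should contribute little, mainly in host interstitial spaces.

Expect by far the highest density over stichocyte granules, with cuticle, body wall and host muscle showing only scattered particles at about their preimmune levels. Preimmune granules should also be near background. A difference of roughly tenfold or more is plausible, although absolute counts depend on epitope survival, and granule types may label unequally. Divide counts by each compartment's own area and compare with the same compartment on preimmune grids.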